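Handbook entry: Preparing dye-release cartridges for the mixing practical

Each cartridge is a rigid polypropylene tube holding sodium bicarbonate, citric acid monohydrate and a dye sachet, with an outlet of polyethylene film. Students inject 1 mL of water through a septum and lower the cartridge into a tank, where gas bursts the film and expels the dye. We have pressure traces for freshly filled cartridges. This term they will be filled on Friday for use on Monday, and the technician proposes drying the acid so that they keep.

Dry the acid as proposed.

Drying can cost burst pressure in lacquered capsules with gelatin outlets. Little water enters those capsules, so the acid's own water helps drive the reaction. Without it, gas forms slowly while the wet gelatin appears to weaken, and the outlet opens at a lower pressure. Our outlet is polyethylene, which keeps its strength in water, so a later burst should need the same pressure. The injection also supplies far more water than drying removes.

1. Weigh the acid and bicarbonate separately in the usual amounts. Weighing before drying keeps the amount of acid per cartridge unchanged.
2. Vacuum-dry the acid at 55 °C for three nights. This removes water that could start the reaction over the weekend. Keep the bicarbonate out of the oven, because heat can decompose it.
3. Cool the acid in a desiccator and reweigh it. A loss of roughly 8% shows that most of the crystal water has gone.
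4. Mix the powders in dry air, divide them equally among the cartridges and close them promptly, because exposed powder picks up moisture. Check that each dye sachet is intact and dry outside.
5. Heat-seal the cartridges in foil pouches and keep them at room temperature. The foil excludes humidity until the class begins.
6. With the first batch, fire five fresh and five stored cartridges while recording pressure. Confirm that both sets reach the pressure needed to expel the dye.
7. Discard any cartridge with clumped powder, since clumping suggests that it has begun to react.

The film needs no protective coating, and students can inject and immerse the cartridges as usual.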